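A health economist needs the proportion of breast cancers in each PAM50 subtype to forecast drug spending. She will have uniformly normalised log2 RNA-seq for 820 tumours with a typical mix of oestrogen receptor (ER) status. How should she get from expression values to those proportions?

Write each profile as x = baseline + tumour deviation. PAM50 centroids describe deviations, so a call maximises Spearman(x − r, centroid), where r estimates the baseline. Medians from a random 60/40 ER-positive/negative subset make r random. Near-tied tumours therefore flip, changing about 5% of calls between draws, even large ones.

Use those calls only to calculate m(k), subtype k's mean uncentred profile across the whole cohort. For K subtypes, omitting Normal-like if scarce, set r* = [m(1) + … + m(K)]/K. Reclassifying x − r* cuts disagreement to about 1–2%. Save r*, and calculate her proportions from the second calls.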